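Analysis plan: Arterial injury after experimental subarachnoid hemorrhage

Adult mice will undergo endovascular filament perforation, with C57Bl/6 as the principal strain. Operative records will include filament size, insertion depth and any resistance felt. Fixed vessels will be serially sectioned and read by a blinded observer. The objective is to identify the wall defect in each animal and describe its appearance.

Sampling region. Specimens will extend from the inner opening of the carotid canal, cut flush under direct vision, to a middle cerebral stump and the proximal anterior cerebral artery. In C57Bl/6 mice, perforation appears predominantly proximal, near the internal carotid's sharp bend on entering the skull. Sampling the bifurcation alone could miss well over half of the defects.

Preliminary mapping. Location varies between animals and probably with strain or filament size, so each combination will be mapped in freshly euthanized mice. The filament will be advanced about 2 mm beyond resistance, left in position and traced from the canal. Resistance will not be treated as evidence of location.

Endpoint. Reading will proceed from proximal to distal. A confirmed defect requires intact vessel on both sides. Absent or edge-touching defects will prompt examination of the skull base stump. If these recur, we will consider decalcifying bone and artery together.

Reporting. We will tabulate sites and unresolved cases. The landmarks derive from limited work in young adult females and lack histological validation. Whether location influences outcome is unknown.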